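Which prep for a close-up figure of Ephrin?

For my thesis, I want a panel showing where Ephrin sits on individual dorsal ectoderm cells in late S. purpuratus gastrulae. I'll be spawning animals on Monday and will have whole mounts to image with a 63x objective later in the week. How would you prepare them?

Use PEM fixative, which is formaldehyde in a cytoskeleton-stabilizing buffer, made to an established urchin recipe. A modified version works in 20 minutes. Most dorsal Ephrin staining then appears on cytonemes, tiny threads projecting basally. Regular buffered formaldehyde and methanol give convincing dorsal staining without showing them.

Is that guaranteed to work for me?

No. The effect is known in your species with a single antibody, the evidence against routine fixatives is limited, and PEM recipes may not perform alike. Fix some siblings your usual way as a check, and plan the panel around PEM.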